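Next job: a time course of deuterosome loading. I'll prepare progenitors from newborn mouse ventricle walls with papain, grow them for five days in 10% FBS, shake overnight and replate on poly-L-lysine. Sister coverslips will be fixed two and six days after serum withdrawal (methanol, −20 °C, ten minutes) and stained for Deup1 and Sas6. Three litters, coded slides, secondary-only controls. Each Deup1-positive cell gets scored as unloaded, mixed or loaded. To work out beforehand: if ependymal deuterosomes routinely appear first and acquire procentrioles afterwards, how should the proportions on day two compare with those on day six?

Day two should have the larger share of unloaded cells, and day six should shift towards loaded ones, with mixed cells marking the transition. Early on, most Deup1-positive cells have only just begun amplification, whereas by day six more have had time to acquire Sas6. Entry is asynchronous and finished cells lose Deup1, so some unloaded cells will remain and the shift may be modest.

Could culturing itself create empty deuterosomes? Papain treatment precedes assembly by about a week, these cultures go on to make functional ciliated cells, and sister coverslips share the same handling. It is therefore an unlikely source of the difference, and the prediction stands.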